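Sorting for cells that carry A2B5 and lack PSA-NCAM is meant to purify glial progenitors. It works in spinal cord, but in embryonic rat dorsal forebrain most cells with that surface profile are neurons. Stricter sorting retains them, because no instrument can separate populations by a property that they share.

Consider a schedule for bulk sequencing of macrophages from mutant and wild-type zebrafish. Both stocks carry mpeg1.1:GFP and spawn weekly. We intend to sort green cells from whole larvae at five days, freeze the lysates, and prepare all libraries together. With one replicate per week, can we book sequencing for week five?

The date assumes that one sorting rule delivers one cell type. Like the forebrain neurons, however, larval metaphocytes, dendritic-like cells, NK-like cells and neutrophils satisfy the rule: they express mpeg1.1 and pass autofluorescence gates. A mutant with more of them would appear to have altered macrophages.

Identity must therefore be established before lysates accumulate. Allow time to introduce red mfap4 into both stocks, at roughly three months per generation raised. Then pilot the double-positive gate, in which epcam, flt3, eomesa and mpx should be depleted relative to total green cells. Count the remaining contaminants, check for excluded macrophages, and only then fix the gates and book. If the date cannot move, switch to single-cell libraries and sum macrophage counts within each replicate.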